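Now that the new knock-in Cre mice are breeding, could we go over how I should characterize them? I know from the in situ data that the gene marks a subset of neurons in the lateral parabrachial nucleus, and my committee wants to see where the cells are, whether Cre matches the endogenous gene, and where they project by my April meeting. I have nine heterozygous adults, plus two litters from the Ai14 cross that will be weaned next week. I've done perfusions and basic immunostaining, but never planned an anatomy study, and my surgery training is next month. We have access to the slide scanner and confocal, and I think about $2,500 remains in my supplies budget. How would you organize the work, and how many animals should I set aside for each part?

I'd use the Ai14 offspring for mapping cell bodies, three adults for validation and six for tracing. Surgery is your bottleneck, so order virus and confirm protocol coverage now. If those nine include your breeders, secure replacements first.

1. Validate Cre now. Run RNAscope for Cre and your gene on fresh-frozen 14 to 20 µm sections, four to six levels per mouse. Report overlap in both directions from confocal images.
2. Map three or four Ai14 double heterozygotes, including both sexes, at eight weeks. Scan every third 40 µm section throughout the brain. Reserve three more for in situ comparison with tdTomato, since Ai14 also records transient developmental expression.
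3. Trace after training, using two adults to refine coordinates and four to get three good cases. Inject 50 to 100 nL of Cre-dependent AAV encoding GFP and synaptophysin-mRuby unilaterally, wait three to four weeks, then stain and scan. Add one Cre-negative control for leak. Ai14 alone cannot establish where axons originate and may miss sparse projections even when others are bright, so search both sides, including regions that looked empty in the cross.

Aim to inject at least ten weeks before the meeting, leaving time for a repeat. If training runs late, ask an experienced colleague to inject.

Allow roughly $1,300 for RNAscope, $500 for virus and $400 for staining, leaving $300 spare. Get quotes first, and use HCR if RNAscope is too expensive.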